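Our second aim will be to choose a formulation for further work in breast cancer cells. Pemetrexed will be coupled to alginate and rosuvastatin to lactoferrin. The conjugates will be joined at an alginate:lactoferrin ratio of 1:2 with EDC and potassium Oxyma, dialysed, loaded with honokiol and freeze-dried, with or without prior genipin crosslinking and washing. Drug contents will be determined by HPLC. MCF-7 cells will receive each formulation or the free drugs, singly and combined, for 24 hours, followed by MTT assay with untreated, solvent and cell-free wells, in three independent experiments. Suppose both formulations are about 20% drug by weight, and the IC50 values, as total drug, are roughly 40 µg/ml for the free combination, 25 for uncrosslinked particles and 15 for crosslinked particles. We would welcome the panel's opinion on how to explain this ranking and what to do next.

We first considered whether the carrier could be supplying the extra toxicity. At 20% loading, your IC50 values correspond to about 100 µg/ml of carrier for uncrosslinked particles and 60 µg/ml for crosslinked ones. Alginate is essentially inert at these levels, and lactoferrin generally needs considerably more to halve viability in 24 hours. Residual genipin should be only a small fraction of that mass after washing. Carrier toxicity is therefore unlikely to explain the ranking.

MTT assumes that the test material contributes no colour, whereas genipin-crosslinked protein is blue and absorbs near the formazan wavelength. Your cell-free wells address most of this, provided they contain matching particles. Any pigment retained by cells would raise apparent viability, making the crosslinked particles look weaker, so it cannot explain their advantage.

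HPLC assumes that the drug is free and extractable, whereas two of yours are covalently bound and crosslinking could hinder recovery. To erase the difference between 25 and 15 µg/ml, however, the crosslinked particles would need to contain about 33% drug when you measured 20%, with no similar error in the others. A comparison with the amounts added and recovered in the washes should readily expose a discrepancy that large. Use the same data to match the three drug proportions in the free combination, since honokiol probably contributes heavily at 24 hours.

We would take the ranking at face value, with uncrosslinked and crosslinked particles about 1.6 and 2.7 times as potent as the free combination, and advance the crosslinked formulation. The likeliest explanation is better delivery, with crosslinking keeping the particles intact and retaining honokiol until uptake, although MTT alone cannot establish that or a role for lactoferrin receptors. Next, measure stability and release in serum-containing medium and intracellular drug levels. Then confirm the effect by cell counts or colony formation after longer exposure, including drug-free carriers and a non-tumour breast line.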